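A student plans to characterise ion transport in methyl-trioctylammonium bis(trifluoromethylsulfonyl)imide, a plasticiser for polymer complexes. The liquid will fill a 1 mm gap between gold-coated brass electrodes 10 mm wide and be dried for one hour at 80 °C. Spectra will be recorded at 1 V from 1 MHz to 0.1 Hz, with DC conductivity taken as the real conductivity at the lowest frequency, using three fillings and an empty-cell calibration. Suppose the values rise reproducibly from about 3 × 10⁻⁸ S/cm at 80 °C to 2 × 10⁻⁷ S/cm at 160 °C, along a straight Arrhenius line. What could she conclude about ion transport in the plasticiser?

The size of these values is the first thing I'd check. This plasticiser is a neat ionic liquid, and although it is viscous at room temperature, it flows readily at 80 °C. I would expect a conductivity of very roughly 10⁻⁴ to 10⁻³ S/cm there, about four orders of magnitude above her figure. Ion pairing could not plausibly explain that gap.

The main risk is electrode polarisation. Gold blocks the ions, so at low frequency they charge the interfacial double layers and screen the field from the bulk. Her cell constant is about 0.13 cm⁻¹, giving a bulk resistance of roughly 100–1,000 Ω. With a few microfarads of interfacial capacitance, charging takes around a millisecond, whereas a cycle at 0.1 Hz lasts ten seconds. At that frequency the interfaces present hundreds of kilohms, mostly capacitive, and their small lossy component would give an apparent real conductivity around 10⁻⁸ to 10⁻⁷ S/cm, just where her values lie.

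Interfacial losses and trace electrode reactions also increase with temperature, so they can produce a straight Arrhenius line. Repeat fillings reproduce the same interface, and the empty-cell calibration cannot remove a double layer that exists only when liquid is present.

She can therefore conclude nothing quantitative about bulk ion transport from these values, and the slope should not be reported as its activation energy. The spectra are probably salvageable, though. At each temperature she should find the plateau in real conductivity where the phase angle is near zero, probably between about 10 kHz and 1 MHz, or take the bulk resistance from the high-frequency foot of the Nyquist spike. A repeat at 10–50 mV and a conductivity standard would check linearity and lead resistance. I expect conductivities thousands of times higher or more, probably with gentle Vogel–Fulcher–Tammann curvature on the Arrhenius plot.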